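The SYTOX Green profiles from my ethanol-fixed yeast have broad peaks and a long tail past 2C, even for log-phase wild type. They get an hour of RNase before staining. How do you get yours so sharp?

Sharp profiles usually come from thorough RNase digestion, a protease step and sonication. If an hour of RNase is your only treatment, I'd change all three, since residual RNA and protein broaden the peaks, and clumps are the likeliest source of the tail past 2C.

Fix about 5 million cells in 70% ethanol for at least an hour, or overnight at 4°C, resuspending in water first and adding the ethanol while vortexing. Wash twice in 50 mM sodium citrate at about pH 7.4. Digest in 0.5 ml of the same buffer with 0.25 mg/ml RNase A for two hours at 50°C or overnight at 37°C, then add proteinase K to 0.5 mg/ml for another hour at 50°C.

Sonicate with a probe at low power for five to ten seconds, and check under the microscope that you have single cells. Stain with 1 µM SYTOX Green in 1 ml of citrate for at least an hour in the dark, and run them in the dye. Keep cell numbers similar between tubes, because dense samples deplete the dye and shift the peaks.

Use the lowest flow rate, aiming for a few hundred events per second, and collect 20,000 or more on a linear scale. Gate out doublets using fluorescence width against area, taking care to keep the large-budded 2C cells.

To find the culprit quickly, rerun an existing sample slowly, before and after sonication. If the tail disappears, it was clumping. Then look at the cells by fluorescence: a glowing cytoplasm means RNA remains, so digest longer or replace the RNase. If you see clean nuclei in single cells but still get broad peaks, run calibration beads to check the instrument. Include alpha-factor and nocodazole arrests as 1C and 2C references, remembering that log-phase cultures normally have S-phase cells between the peaks.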